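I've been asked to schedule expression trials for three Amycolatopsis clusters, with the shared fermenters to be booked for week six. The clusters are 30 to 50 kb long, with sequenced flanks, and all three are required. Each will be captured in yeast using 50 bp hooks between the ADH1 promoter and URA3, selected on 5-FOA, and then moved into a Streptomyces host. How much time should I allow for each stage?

Every date depends on capture, and the capture design contains a dimension chosen for some other component's benefit. The hooks are short because of where they sit. When one function sets the size of another, the second may be left marginal, and repeating the procedure does nothing to loosen the constraint.

In this vector, counter-selection tolerates only about 130 bp between promoter and gene. Hooks that fit there can fail repeatedly on Streptomyces clusters, probably from weak recombination. For Amycolatopsis that is only my suspicion, but if it holds, my timetable will be too optimistic and a spare week for retries won't save it. Nor can I simply drop 5-FOA to make room, since I'd then expect mainly empty vectors.

I can have both if the homology goes outside the cassette. I'll spend week one amplifying arms of about 1 kb and building each vector as left arm, promoter, unique cut site, URA3, right arm. Cut at that site, a vector that merely recloses should kill its host on 5-FOA, while one that takes up the cluster loses the cassette. I'll pencil in weeks two and three for capture and verification, and four and five for transfer. There is too little evidence to assume a success rate, so I'll confirm the fermenters only once each cluster passes PCR at both ends and the middle, and a restriction digest.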